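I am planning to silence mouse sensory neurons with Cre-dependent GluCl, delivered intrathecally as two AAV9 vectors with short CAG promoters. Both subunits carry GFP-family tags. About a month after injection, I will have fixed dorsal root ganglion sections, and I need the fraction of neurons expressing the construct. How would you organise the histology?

Most people would reach for anti-GFP, but this pair stains weakly in sections despite forming functional channels, which makes counting difficult. Try it on a few injected and uninjected samples under identical imaging, and reserve RNase-free sections. If a distinct positive group gives a stable count across thresholds, carry on. If it does not, switch to RNAscope for tag mRNA using the eGFP probe. Put the cutoff two standard deviations above the mean negative-probe intensity. Whichever readout you adopt, score injected Cre-negative animals alongside to measure leak.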